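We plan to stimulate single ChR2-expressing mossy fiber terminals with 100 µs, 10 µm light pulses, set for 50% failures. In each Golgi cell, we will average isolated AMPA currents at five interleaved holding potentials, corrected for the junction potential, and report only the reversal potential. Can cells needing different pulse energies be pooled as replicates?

Model answer: A junction potential would offset every value, but it has been corrected. The other concern is a barely sufficient trigger applied where the output is made, which can yield a partial output. Near threshold, illuminated terminals can give late, miniature-sized successes, probably through reduced calcium entry.

That misleads only if the answer depends on how much transmitter is released. Releasing fewer vesicles scales the current down at every voltage, without moving the point where it crosses zero.

So keep the planned stimulus, fit each cell's current against voltage, and pool one reversal potential per cell. Labs disagree about the near-threshold effect, so anyone wanting unitary amplitudes should check where each terminal's response plateaus, but this analysis can proceed unchanged.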